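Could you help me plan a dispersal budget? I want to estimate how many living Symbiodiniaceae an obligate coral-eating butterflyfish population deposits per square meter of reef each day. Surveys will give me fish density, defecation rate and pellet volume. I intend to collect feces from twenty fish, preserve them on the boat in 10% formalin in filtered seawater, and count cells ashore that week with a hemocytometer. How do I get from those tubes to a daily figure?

Your budget scales directly with live cells per milliliter of feces, so settle that term first. A plain count would credit the fish with dispersing dead cells too. You can separate the two in your preserved tubes, because trypan blue still discriminates after 10% formalin. Symbionts that were living when fixed keep their golden-brown color, while those that had died turn blue.

1. Record the volumes of feces and fixative in each tube. Fix healthy and heat-killed symbionts as controls, and store them with the samples.
2. Homogenize for about five seconds with the fumes contained. Pass the slurry through 120 µm and then 20 µm nylon mesh, and save what runs through.
3. Stain samples and controls with 0.16% trypan blue for five minutes, noting the added volume.
4. Take eight hemocytometer counts per fish in brightfield with a 20× objective. Look for round cells about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body. Confirm them at higher power, then tally each as brown or blue.
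5. Multiply the chamber's brown-cell concentration by the combined dilution from fixative and stain. Expect millions per milliliter of feces.
6. Average across fish, entering zero for any without brown cells. Your sample size is twenty.
7. Calculate live cells per m² per day as mean live cells per mL × mL per pellet × pellets per fish per day × fish per m².

The result does not say how many cells will go on to grow. That takes unfixed feces, and you should expect cultures from only about half of samples even though nearly all contain brown cells. The gap might reflect poor growth in artificial medium, or doomed cells that still keep the dye out.

Build the budget on the brown counts, and label it as estimated daily deposition of cells alive at fixation.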